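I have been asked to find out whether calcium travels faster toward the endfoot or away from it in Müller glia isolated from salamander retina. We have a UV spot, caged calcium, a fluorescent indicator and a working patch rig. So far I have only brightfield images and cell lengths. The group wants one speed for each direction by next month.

My instinct is to fill the cells through a whole-cell pipette, since I would know the concentrations. But the cage chelates calcium, and a pipette that keeps replenishing it probably acts as a sink. That can slow the spread severalfold and create a directional difference, which is too high a price for known concentrations. I will load NP-EGTA AM and Fluo-4 AM and flash intact, unpatched cells, comparing directions within each loading batch at similar response amplitudes. The evidence comes from hair cells, so I can patch a few glia separately to check the effect here.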